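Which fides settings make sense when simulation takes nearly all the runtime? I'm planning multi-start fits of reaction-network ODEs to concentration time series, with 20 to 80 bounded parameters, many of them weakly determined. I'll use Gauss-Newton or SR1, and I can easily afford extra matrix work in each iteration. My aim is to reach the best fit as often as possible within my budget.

With data and models like these, the step that best minimizes the local quadratic need not lead to the best fit soonest. In fides with either of your Hessians, the exact trust-region solver usually reaches fewer good fits per gradient evaluation than the two-dimensional solver, even if matrix work costs nothing.

So select the two-dimensional subspace option. After scaling for bounds, it minimizes the quadratic within the radius over the plane spanned by the gradient and the Newton direction. If SR1 makes the scaled Hessian indefinite, the eigenvector with the most negative eigenvalue replaces the Newton direction. Leave repeated boundary reflections enabled, and keep your bounds plausible. With Gauss-Newton, widening them a hundredfold usually hurts efficiency.

Not every lab sees the same ordering, so check yours. Save about 100 starting vectors and run them under each solver, changing nothing else. Tally the runs within two negative log-likelihood units of the lowest value found, then compare the tallies and the tallies per gradient evaluation. Stay with two dimensions unless the exact solver wins convincingly.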